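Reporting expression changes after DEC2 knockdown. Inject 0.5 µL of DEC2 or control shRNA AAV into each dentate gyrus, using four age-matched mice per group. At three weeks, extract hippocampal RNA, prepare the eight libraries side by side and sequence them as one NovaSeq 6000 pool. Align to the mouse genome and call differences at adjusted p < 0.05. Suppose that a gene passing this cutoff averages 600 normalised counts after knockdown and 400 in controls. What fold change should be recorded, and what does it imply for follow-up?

Dividing 600 by 400 gives me 1.5, so I ask whether any handling step could create or distort that difference.

Extraction reagents, library chemistry and the flow cell all introduce biases, but a batch artefact would need to favour this gene by 50% in one group. With libraries prepared side by side and sequenced in one pool, I see no plausible route to that.

The needle, vehicle, capsid and hairpin can provoke injury or immune responses, but controls receive those too. Sequence-specific off-target effects remain possible, which matters when attributing the change to DEC2.

Dissection also brings in untransduced hippocampus. If transduced cells normally supplied half of this transcript and nothing else changed, they would have to double it to give the observed ratio. The tissue measurement remains valid, although it may understate the local response.

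I would record a 1.5-fold increase in hippocampal RNA after knockdown, meaning 50% higher or a log2 fold change of about +0.58, alongside the adjusted p value. The gene is a reasonable candidate for direct or indirect repression by DEC2. I would confirm it by qPCR or in situ hybridisation in dentate gyrus from new mice, using a second hairpin, before testing direct binding.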